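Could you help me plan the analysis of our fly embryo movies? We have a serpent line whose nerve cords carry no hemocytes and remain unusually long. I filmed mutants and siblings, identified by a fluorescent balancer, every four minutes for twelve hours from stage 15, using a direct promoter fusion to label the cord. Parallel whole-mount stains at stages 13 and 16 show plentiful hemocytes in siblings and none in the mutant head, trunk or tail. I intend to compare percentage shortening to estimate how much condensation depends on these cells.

Hemocytes secrete collagen IV wherever they sit, so the meaning of a bare cord depends on where the cells have gone. When a migration block such as RacN17 holds them in the head, collagen builds up there, and added damage exaggerates the requirement for them. Your stains show no hemocytes anywhere, either before or during condensation. That problem is absent, and your intended comparison is the right one.

1. Assign genotypes using the balancer and align the movies by developmental age. Present the whole-embryo stains with the results, since they establish that the cells are missing.

2. Review each movie from beginning to end for gut herniation and for kinks or breaks in the cord. Give the frequency in each genotype. Analyze any affected embryos as a separate group, because their lengths also reflect injury.

3. Measure the cord between the same landmarks in every frame, and mark the position of its tail. Length tells you how much it shortens, while the tail track helps show how that shortening happens.

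4. Compare the genotypes within each normal phase. Expect controls to shorten rapidly from tail to head for about three hours, then slowly and symmetrically for about nine.

5. For each embryo, compute S = (initial length − final length)/initial length, both for each phase and for the full recording. Average within genotypes and report 1 − S(mutant)/S(sibling). Give a confidence interval, treating each embryo as one replicate.

Describe the result as the proportion of shortening lost in embryos without hemocytes. These cells also clear corpses and do other work, so the number cannot be assigned to collagen alone. You can go ahead with the movies you already have.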